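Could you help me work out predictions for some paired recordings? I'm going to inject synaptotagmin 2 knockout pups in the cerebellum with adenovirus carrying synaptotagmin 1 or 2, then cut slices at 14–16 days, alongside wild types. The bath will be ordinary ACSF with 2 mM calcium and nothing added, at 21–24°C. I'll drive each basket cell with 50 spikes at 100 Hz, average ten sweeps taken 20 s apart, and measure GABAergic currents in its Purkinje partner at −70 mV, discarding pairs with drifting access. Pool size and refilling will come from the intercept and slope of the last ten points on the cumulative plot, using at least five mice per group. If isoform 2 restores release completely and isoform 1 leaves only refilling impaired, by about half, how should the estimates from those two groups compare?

Let's start with what the line measures. Our train lasts half a second, and we fit its last 100 ms. If each spike releases roughly a quarter of the available pool, depression settles within ten to fifteen spikes, well before the fit. With a rough refilling rate of 4 per second, or even half that, 20 seconds between sweeps is ample.

Now we ask whether current tracks release. With no low-affinity antagonist, GABA-A receptors can partly saturate or desensitize. Saturation mainly compresses the large early responses, lowering the intercept, but both groups start with the same release, so that error is largely shared. Late in the train, each site releases only about once every 300 ms or longer, leaving considerable time for receptors to recover. Residual desensitization would penalise the faster-refilling group more and narrow the gap. To erase it, though, that group's late quanta would have to be half the size of the other's, which is unlikely at these rates. We can check a subset with a low-affinity antagonist such as TPMPA. We should also measure each response from the preceding current's extrapolated decay, since they overlap at 100 Hz.

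Then there is the extrapolation itself, which misses some of the pool when refilling is brisk. With release fraction p and refilling k per interval, the intercept is roughly the true pool times [p/(p+k)]², and the slope is the pool times pk/(p+k). Taking p as 0.25 and lowering k from 0.04 to 0.02, we recover about 74% and 86% of the pool, while the slope falls to about 54% of its former value.

So we predict that isoform 2 will match wild type, while isoform 1 will show a similar first response, deeper depression and roughly half the late slope. The intercepts should be similar, with isoform 1 perhaps 10–20% higher because of the method rather than a larger pool.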